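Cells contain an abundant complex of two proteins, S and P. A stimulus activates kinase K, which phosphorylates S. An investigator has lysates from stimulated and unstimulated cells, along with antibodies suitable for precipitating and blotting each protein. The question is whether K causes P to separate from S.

An eluate reports the average composition of whatever the antibody catches. Set the resting P/S ratio to 1. Let K occupy a fraction f of complexes, of which a proportion d lose P.

Catching S gives P/S = (1 − f) + f(1 − d) = 1 − fd, which is indistinguishable from 1 when f is tiny. Catching K excludes the unoccupied complexes, giving P/S = 1 − d.

Therefore precipitate total K, blot all three proteins, and compare P/S across conditions. A decline with S/K unchanged reveals altered composition among kinase-bound complexes.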